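One amino acid substitution stops Rev, a horse virus protein that exports RNA from the nucleus, from binding to itself. Export collapses, and you might decide that self-association is indispensable. But the substitution also leaves Rev in the wrong part of the cell, so even RNAs that tolerate weak self-association are stranded.

Now take an enzyme on a membrane stalk. Replace the stalk with a very short flexible chain, or a full-length one, and activity drops, possibly from misfolding. An intermediate chain works, so the original sequence was dispensable for activity. In both experiments, collateral damage inflates the importance of the feature under test.

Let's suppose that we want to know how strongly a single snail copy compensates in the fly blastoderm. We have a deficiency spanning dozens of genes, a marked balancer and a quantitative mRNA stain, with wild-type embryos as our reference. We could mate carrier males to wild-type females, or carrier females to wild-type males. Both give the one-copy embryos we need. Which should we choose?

Ask where the collateral damage could occur. Losing a snail copy is our intended change, like losing self-association or the stalk sequence. The counterpart of the misplaced or misfolded protein is an egg made by a female missing many other genes. Unlike those protein chemists, we can avoid this side effect without building anything new, because fathers don't make the egg.

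And the choice matters. Deficiency mothers can push snail expression up, probably through something in the egg, so that a real but partial compensation appears perfect. Being zygotically transcribed gives a gene no protection.

Choose carrier fathers for your estimate, with mothers of one genotype for both experimental and reference embryos. Run the other direction alongside, since each deficiency may behave differently. Calculate both one-copy to two-copy ratios, and where they disagree, show both and base your conclusion on the paternal cross.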